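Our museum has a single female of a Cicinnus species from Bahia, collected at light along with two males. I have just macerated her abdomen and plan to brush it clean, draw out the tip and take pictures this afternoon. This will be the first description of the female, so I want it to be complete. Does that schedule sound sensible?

Take pictures first, with the tip still withdrawn. She may have pouches beside the papillae anales containing loose, apparently male-derived setae, and drawing out the tip can nearly empty them.

Before brushing or flushing, shoot submerged dorsal and ventral focus stacks. Then extend her slowly, catch anything released in separate left and right vials, and shoot the same views again. Compare the contents with her own setae and the males' easily shed ones, using separate tools for each sex. Clean last.

Only one female documents this loss, so check your two image sets for it.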